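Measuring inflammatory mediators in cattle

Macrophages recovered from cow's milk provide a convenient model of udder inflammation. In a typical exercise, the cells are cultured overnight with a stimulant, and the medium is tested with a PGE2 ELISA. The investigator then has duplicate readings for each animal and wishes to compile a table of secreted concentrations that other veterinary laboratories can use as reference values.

Activated macrophages release a mixture of cyclooxygenase products, including PGE2, PGD2 and thromboxane. An antibody sold as PGE2-specific may respond to several, which is the likely, though unproven, reason that ELISA values can run high. The kit can track overall prostaglandin output, but reference concentrations call for liquid chromatography with tandem mass spectrometry (LC-MS/MS).

Snap-freeze two portions of each cell-free supernatant. To 1 mL of one portion, add 2 ng of deuterated PGE2-d4, which corrects for subsequent losses. Extract the lipids, dry them and redissolve them in 100 µL methanol. Use a C18 separation shown with authentic standards to resolve PGD2, which the detector would otherwise count as PGE2. Read the PGE2/PGE2-d4 area ratio against standards run alongside, and divide the resulting mass by the original volume. Verify the procedure with blanks and spiked medium.

Evidence on the discrepancy is mixed, and bovine cells may not show it. Test the second portion by ELISA and calculate the ratio of the two results. A value near one supports the kit for that preparation and stimulus only.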